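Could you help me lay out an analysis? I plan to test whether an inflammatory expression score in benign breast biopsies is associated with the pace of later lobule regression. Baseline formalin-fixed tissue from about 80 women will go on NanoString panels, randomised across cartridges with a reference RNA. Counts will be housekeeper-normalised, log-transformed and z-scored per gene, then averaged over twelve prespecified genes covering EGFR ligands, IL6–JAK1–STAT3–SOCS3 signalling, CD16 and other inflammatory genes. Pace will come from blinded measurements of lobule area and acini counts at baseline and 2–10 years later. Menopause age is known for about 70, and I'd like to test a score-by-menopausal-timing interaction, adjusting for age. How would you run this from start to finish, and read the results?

If this gave a wrong answer despite clean controls, I would look first at what went into the tube. Reference RNA cannot reveal that an epithelium-rich block has both a different score and more lobule area to lose. That could matter modestly, so record epithelial fraction and check adjustment for it.

Could one gene drive the score? Z-scoring gives all twelve equal variance, so one would need extreme outliers or an exceptionally strong association. That is unlikely, and leave-one-gene-out fits would expose it.

I would run it as planned. Check RNA quality, background and housekeeper stability, then fix the score before linking outcomes. Define pace per woman as baseline minus follow-up log lobule area, divided by years, with acini counts secondary. Regress pace on score and age, allowing for noisier rates over short intervals, and check sensitivity to baseline size. In the 70, add centred menopausal timing relative to biopsy and its product with score.

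Report the slope per standard deviation with its confidence interval. A positive slope means that higher inflammatory expression accompanies faster regression, without establishing cause. You can detect correlations of roughly 0.3, but only a large interaction, so treat a null interaction as inconclusive.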